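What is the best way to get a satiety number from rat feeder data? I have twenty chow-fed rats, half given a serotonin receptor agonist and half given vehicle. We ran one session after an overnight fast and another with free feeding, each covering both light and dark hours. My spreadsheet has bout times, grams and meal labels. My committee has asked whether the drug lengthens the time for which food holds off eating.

Most people would start by dividing each interval by the preceding meal's weight. But suppose a rat eats 0.5 g with 2 g still in its gut. It is as full as one that ate 2.5 g from empty, yet scores five times higher for an identical wait. The ratio also attributes all baseline waiting to the meal. Restricting it to first meals discards most of your data, and total interval over total grams is roughly just inverse intake rate.

Add two columns to your spreadsheet instead, one row per bout:

leftover = MAX(0, SQRT(previous fullness) − k × gap/2)^2

fullness = leftover + grams

The gap is the time since the rat last stopped eating. Begin each rat at zero after the fast or a long pause, using any pre-dose records. Keep k identical for drug and vehicle. It equals 2√x₀/T if you know that x₀ grams empty in time T. If you don't, use whichever value best predicts vehicle intervals withheld from fitting. Redo the analysis with k 50% lower and 50% higher.

Now line up every complete intermeal interval with the preceding meal's final fullness. Sort the pairs into fasted or fed and light or dark, without restarting the columns when the lights change. Pooling these conditions can bury a drug effect.

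In each set, run `interval ~ fullness * drug + (1 | rat)`, with random slopes if feasible. Your satiety number is the slope, the extra wait per gram, while the intercept estimates baseline waiting. Also compare the groups' predicted waits at the same fullness.

Check the line against a moving average and its errors against the ratio's. The gain is clearest in freely fed rats in the light. Test meal termination separately, with a logistic regression of each bout's ending or continuing the meal on fullness. Tell your committee that fullness is estimated, so only measured emptying can rule out a persistently slower gut as the cause of a steeper slope.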